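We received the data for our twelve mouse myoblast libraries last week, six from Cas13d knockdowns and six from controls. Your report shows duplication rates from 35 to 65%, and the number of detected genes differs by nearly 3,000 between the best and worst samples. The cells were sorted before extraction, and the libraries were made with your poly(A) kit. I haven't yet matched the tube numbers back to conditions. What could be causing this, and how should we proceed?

My best bet is low, uneven RNA input after sorting, although 35 to 65% duplication is not itself alarming for RNA-seq.

1. Match tubes to conditions and sort dates first. If the poor libraries are mostly knockdowns, suspect Cas13d toxicity or collateral cleavage, unless they were processed separately.
2. Compare duplication with cell counts, RNA input and PCR cycles. Low input calls for more cells or a low-input kit.
3. Check RNA integrity and 3' coverage bias, since poly(A) selection handles degraded RNA poorly. Sorting directly into lysis buffer helps.
4. Subsample to equal depth. If the gene gap closes, top up the shallow libraries.

If samples cluster by condition on PCA and quality is balanced between groups, proceed, keeping duplicates unless you have UMIs. Otherwise, remake the poor libraries alongside a few good ones.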